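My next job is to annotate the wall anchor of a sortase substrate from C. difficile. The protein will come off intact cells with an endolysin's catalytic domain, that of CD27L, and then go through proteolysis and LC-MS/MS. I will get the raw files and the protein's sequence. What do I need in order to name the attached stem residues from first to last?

Above all, I must read the main anchor's fragments. Its 372.164 Da addition fits an untrimmed tripeptide, yet this presumed amidase yields stems lacking L-Ala, the main one starting at D-Glu and ending in alanine. That is known from one overexpressed, tagged protein in one strain, so I'll search both forms.

If Glu leaves (129.043 Da) with Ala retained, and 89.05 Da is also lost, I'll put Glu first. I'll put L-Ala first only for the predicted 71.037 or 200.080 Da losses instead. Otherwise, I'll report just the composition.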